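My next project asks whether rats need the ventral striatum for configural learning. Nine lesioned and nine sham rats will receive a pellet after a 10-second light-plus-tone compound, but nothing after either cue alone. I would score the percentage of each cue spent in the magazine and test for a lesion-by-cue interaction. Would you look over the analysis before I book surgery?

The standard reading treats a smaller compound-versus-element difference in time as a configural deficit, but time alone cannot support that. On positive patterning, a small group's average can reveal learning in entries and not time, or the other way around. Rats with ventral striatal lesions can also fall far below controls in time while neither group clearly solves the task in entries. Your conclusion could depend on which column you export.

First, record entries, percent time and first-entry latency during every cue, ahead of pellet delivery. Give trials without a visit a latency of 10 seconds.

Second, and most important, report the compound against the elements in all three measures, for both groups and for individual rats. Specify these tests beforehand, since there will be more of them.

Third, take any late-training records you have for this task and calculate each rat's cue differences on odd and even trials separately. Without a mismatch that recurs, leave time as primary and present the others beside it.

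Fourth, if some rats lack the same effect in both halves while showing another, try a combined index. Z-score entries, time and 10 minus latency within each rat, across all trial types. Run one principal component analysis per rat and orient its first component, PC1, so that larger values mean more responding. Compare it with the plain mean of the z-scores, and register the mean as your supplement unless PC1 separates compound from elements better. PC1 does recover learners that single measures overlook, although a bigger lesion effect in it might owe something to the standardizing.

Finally, a lesion effect remaining in PC1 would not establish a deficit, and its disappearance would not establish a mere change in response style. Add an independent configural test, such as a choice task with a simple-discrimination control, to the protocol before booking surgery.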